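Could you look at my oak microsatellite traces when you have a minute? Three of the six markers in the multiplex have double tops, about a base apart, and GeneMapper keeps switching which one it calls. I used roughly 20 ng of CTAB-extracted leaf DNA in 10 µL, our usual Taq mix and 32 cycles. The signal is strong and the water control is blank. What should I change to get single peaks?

Add a final extension of 30 to 45 minutes at 60 °C and cut the DNA to about 5 ng. From your description, this is almost certainly incomplete A addition, where Taq adds an extra base to only some of the product. It varies by primer, which explains why only three markers are affected.

Try four samples at 20, 5 and 2 ng with the longer extension and 28 cycles, and keep the lowest input that gives comfortable peak heights. Dilution leaves Taq less product to finish and also reduces oak polyphenols. The longer peak of each pair should take over. Glance at the size standard first, because if that is doubled too, the problem is the capillary run.

If any marker stays split, check it in product run or frozen straight after cycling. With some primers and mixes, Taq adds a second base during storage, even in the fridge, which calls for prompt freezing rather than more extension. If fresh product is split too, reorder its unlabelled primer with a 5′ PIG-tail, which promotes A addition and lets you keep the expensive labelled primer. Products will run about 6 to 8 bases longer, so reset those bins with known samples.

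You can probably rescue the existing runs by consistently scoring the longer peak of each pair. Check by eye for true alleles one base apart, which do occur in oaks and will remain as two peaks under the new conditions.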